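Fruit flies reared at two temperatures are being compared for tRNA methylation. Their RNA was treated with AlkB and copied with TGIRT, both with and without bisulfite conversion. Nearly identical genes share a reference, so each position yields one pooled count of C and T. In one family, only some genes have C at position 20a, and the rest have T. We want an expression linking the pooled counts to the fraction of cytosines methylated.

Reads showing C have two sources. C-encoding transcripts, with share f and conversion-resistant fraction m, contribute f·m. The others contribute (1−f)·e, where e is their rate of reading as C. Modified uridine here, probably acp3U, survives AlkB and can make e large. Adding these gives retention R, so:

m ≈ [R − (1−f)·e]/f

The tempting R/f assumes e is zero and otherwise magnifies the false signal. Measure f and e in AlkB-only reads, identifying members by other positions. Unless R clearly exceeds (1−f)·e, or independently assigned C-member reads retain C, claim no cytosine modification.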